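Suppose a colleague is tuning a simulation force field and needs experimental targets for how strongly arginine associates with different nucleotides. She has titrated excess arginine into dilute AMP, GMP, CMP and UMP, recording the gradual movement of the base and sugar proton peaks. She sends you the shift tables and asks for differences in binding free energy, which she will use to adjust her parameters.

A hasty answer could give her free energy differences with the wrong sign. Because ΔΔG = RT ln(Kd₂/Kd₁), everything rests on the constants, and picking a different proton can reverse which nucleotide looks tighter. Her force field would then preserve your choice of peak.

So begin by fitting each resolved, nonexchanging proton against arginine concentration L, using δ = δ₀ + Δδmax·L/(Kd + L). Look at where the extreme constants come from. Often the peak barely moved, or its curve barely bent, and a straight line fixes only Δδmax/Kd.

If those are the only dissenters, fit one Kd per nucleotide across its protons, with separate baselines and amplitudes. Convert that value, bootstrap its uncertainty, and send her the spread among protons too. If big, saturating curves disagree, she gets separate apparent constants instead of one target. Check reference drift, and remember that protons near phosphate also sense pH and metals.

Next, drop each proton in turn and recalculate. Tell her about any sign that changes and which proton caused it. Finally, pooling has not been validated for these molecules, so get independent experimental confirmation before she commits her parameters.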